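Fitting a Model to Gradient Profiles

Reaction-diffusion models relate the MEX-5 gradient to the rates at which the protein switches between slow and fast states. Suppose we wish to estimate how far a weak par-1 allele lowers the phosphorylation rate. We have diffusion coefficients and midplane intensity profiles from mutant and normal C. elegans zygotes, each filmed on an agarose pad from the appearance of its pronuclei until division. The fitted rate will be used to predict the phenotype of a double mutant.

A direct fit could turn a mounting artifact into a rate constant. These embryos established polarity under coverslip pressure, which wild type generally tolerates but which can make weak mutants variable.

Collect new profiles from zygotes that polarized in the uterus. Stage them immediately after mounting, and admit only those already at maternal pronuclear migration or beyond when compression began, whatever their genotype. Merely showing two pronuclei, or maturing on the pad, does not qualify.

Because the evidence involves a single allele, compare early-mounted and late-mounted profiles at one fixed stage to assess your own.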